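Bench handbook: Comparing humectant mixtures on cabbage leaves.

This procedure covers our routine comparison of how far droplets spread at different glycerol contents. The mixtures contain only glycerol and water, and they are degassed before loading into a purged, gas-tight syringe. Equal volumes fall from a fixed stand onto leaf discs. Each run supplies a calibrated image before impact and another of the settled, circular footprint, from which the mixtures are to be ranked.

Use the standard spreading factor for these runs. It becomes misleading when pipetted surfactant droplets carry bubbles, because air adds to the imaged diameter and lowers the score. That situation calls for ranking by wetted area at equal liquid volume. These mixtures are surfactant-free, degassed and dispensed without air, so their imaged diameters represent liquid.

1. Measure the initial diameter D₀ in the last clear frame before contact, because the droplet deforms as soon as it touches the leaf.
2. Measure the footprint diameter D at the same delay in every run, so that differences in settling or evaporation time do not enter the comparison.
3. Calculate β = D/D₀ for each droplet, which allows for small variations in delivered size.
4. Average within each leaf and then across leaves, because discs from one leaf are not independent replicates.
5. Rank the mixtures by mean β and give confidence intervals for the differences, so that readers can see which are distinguishable.
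6. Record the volume and release height, because the order may change with droplet size or speed.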